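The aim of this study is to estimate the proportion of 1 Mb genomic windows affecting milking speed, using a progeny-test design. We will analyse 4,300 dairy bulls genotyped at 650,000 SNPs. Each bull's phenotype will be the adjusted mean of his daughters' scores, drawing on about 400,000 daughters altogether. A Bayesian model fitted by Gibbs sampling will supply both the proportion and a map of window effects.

The model will see only 4,300 records, however many daughters contribute, which means about 150 SNPs per record. For moderately heritable simulated cattle traits, that ratio drives a common-variance estimate towards one when the true proportion, P, is about a tenth. Daughter means are more precise than single scores, so we will test for the expected inflation under our own design.

We will simulate several traits with known P on the bulls, matching the reliability of their means. Common-variance chains will start at 0.04 and 0.4 on both the full panel and 50,000 evenly spaced SNPs. Within included windows, SNP inclusion probability will be k divided by the window's SNP count, limited to one, with k = 2 and k = 10 respectively. Window-specific variances will be reserved for fixed-P runs, as they stall its estimation.

Acceptance will require recovery of the simulated P. We will prefer the full panel if it qualifies, and present several assumed values if neither does. If the reduced panel alone qualifies, we will fix its estimate for dense mapping, provided simulated maps made that way resemble those made with the true P.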